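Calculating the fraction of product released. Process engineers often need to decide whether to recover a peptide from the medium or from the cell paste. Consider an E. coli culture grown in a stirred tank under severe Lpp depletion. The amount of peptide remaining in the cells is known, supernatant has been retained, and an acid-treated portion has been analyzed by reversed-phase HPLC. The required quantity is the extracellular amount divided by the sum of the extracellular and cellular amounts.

This fraction can appear near zero despite substantial release, because acid treatment and HPLC may miss most extracellular peptide, probably enclosed in outer membrane vesicles. Spiked standards and microtiter cultures can still assay correctly. The extracellular term should therefore come from whole supernatant heated with SDS and separated on a Tricine gel. Compare the intact Coomassie band with purified standards in their linear range. Micrograms per microliter of original supernatant equals g/L, and multiplying by total supernatant volume gives the amount released. HPLC values are admissible only after they match gel values on the tank samples themselves.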